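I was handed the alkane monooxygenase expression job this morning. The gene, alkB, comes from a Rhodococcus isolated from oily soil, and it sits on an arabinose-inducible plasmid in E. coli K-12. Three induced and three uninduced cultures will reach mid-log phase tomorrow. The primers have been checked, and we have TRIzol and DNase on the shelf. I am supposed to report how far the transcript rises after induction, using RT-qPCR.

I need to get the fresh pellets straight into TRIzol and suspend them thoroughly, so that RNases are inactivated before the messages turn over.

The name Rhodococcus did make me pause. When the cells themselves are Rhodococcus or Gordonia, their mycolic acid envelope makes extraction difficult, and I would use an hour in 40 mg/mL lysozyme at 37 °C followed by a silica column. Here, though, only the gene comes from that organism. The cells in my tubes will be E. coli, which has no mycolic acids, and carrying alkB does not give it any. A long, warm digestion would just allow time for expression to change.

So I will follow the ordinary bacterial TRIzol instructions, separating with chloroform, precipitating with isopropanol and washing with 75% ethanol. Then I will treat with DNase. Plasmid DNA would amplify with these primers, so each sample gets a control without reverse transcriptase. Once I have checked purity and the ribosomal bands, I can make cDNA and compare the two groups against stable reference genes.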